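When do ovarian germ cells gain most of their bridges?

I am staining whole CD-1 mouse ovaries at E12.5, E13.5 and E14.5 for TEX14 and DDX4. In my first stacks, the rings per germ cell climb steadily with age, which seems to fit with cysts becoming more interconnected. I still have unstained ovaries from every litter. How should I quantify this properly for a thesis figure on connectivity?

Stain your spare ovaries for RacGAP as well, and count bridges in that channel. TEX14 builds up gradually on existing bridges, marking about half at E12.5 and roughly 90% at E14.5. That alone can nearly double your count while connectivity stays flat.

Image at z-steps of 0.5 µm or less. With TEX14 hidden, mark each RacGAP ring or side-on bar joining two germ cells. Confirm its position in three dimensions, ideally with a membrane stain, because RacGAP also labels midbodies and their remnants. Then reveal TEX14 and grade each bridge as absent, partial or complete, treating partial as positive.

For each ovary, record all bridges (B), TEX14-positive bridges (T) and germ cells (N) in the same volume. Plot B/N for abundance and T/B for maturation. Only a rise in B/N supports more bridges per cell. Counting just double-positive rings would bring the bias straight back.

Those percentages rest on limited evidence, so let your own T/B at each age show how much TEX14 was missing.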